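Free polyethylene glycol is added to suspensions of polymer-coated beads to make them clump. I read that doses scaled from long chains fall far short for short chains, possibly because small coils slip into the coating. A whole trial series can stay dispersed, although more polymer would have worked.

I also read about software that counts a protein's membrane-spanning helices. A program with a fine general score can do badly on one family, perhaps by repeating one mistake across similar sequences. In both accounts, the forecast reflects the cases it was built on more than the case at hand.

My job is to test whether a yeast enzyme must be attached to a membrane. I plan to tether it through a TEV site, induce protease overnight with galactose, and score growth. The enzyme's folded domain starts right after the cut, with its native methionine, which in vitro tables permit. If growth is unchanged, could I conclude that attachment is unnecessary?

That conclusion assumes release, and my only evidence for release comes from test tubes. The tables correspond to the long-chain rule or the general score, and my fusion to the short chains or the awkward family. I would probably overestimate cutting, and could credit normal growth to free enzyme when most of it was still tethered.

The readings can't tell me the size of the problem, but mammalian FRET reporters give a warning. There, a site adjoining a folded domain can stay mostly uncut overnight, probably through restricted access, and methionine after the cut can nearly eliminate cleavage. For yeast this is a suspicion.

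With beads one simply adds more polymer, but here the better fix is the substrate. I'll keep glycine after the cut and add a charged spacer of about ten residues before the enzyme. Then I'll blot both designs, with and without induction. Before I interpret growth, the full-length band should be almost gone and the released enzyme should persist.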